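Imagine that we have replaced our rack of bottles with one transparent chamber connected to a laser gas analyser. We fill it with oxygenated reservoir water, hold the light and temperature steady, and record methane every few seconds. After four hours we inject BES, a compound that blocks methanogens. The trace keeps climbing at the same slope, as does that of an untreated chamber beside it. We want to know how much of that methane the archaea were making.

A trace like this arises because the analyser adds every source and sink into one number. If one source shrinks while another grows, the line need not bend. And BES can make another source grow. In lit, oxygenated water it sometimes multiplies production with no methanogen activity detectable.

So write this down: untreated slope minus treated slope equals eM minus S. M is methanogenesis, e is the fraction you stopped, and S is the extra net production you caused. Even with e equal to one, your flat difference says only that M equals S. Both could be tiny, or both large. A million more readings will not tell you which.

We infer that possibility, so how would you check it? Sample both chambers at the start and finish for mcrA and methanogen 16S rRNA genes and transcripts. If adequately sensitive assays find none in the untreated water, methanogens probably matter little. If mcrA is expressed, their share remains open. Repeat on other dates, since stimulation comes and goes. Until then, claim only that BES produced no net change.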